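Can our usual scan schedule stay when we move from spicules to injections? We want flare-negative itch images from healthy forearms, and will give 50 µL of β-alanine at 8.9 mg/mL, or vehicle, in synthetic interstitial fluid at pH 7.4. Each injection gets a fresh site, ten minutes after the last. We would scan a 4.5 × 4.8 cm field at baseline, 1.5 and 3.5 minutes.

Best answer: Lingering itch shouldn't trouble you, as most has faded by six minutes and you allow ten.

Changing route can expose new targets, but that matters only if the agent excites them. Cowhage extract does, probably by reaching deeper mechano-insensitive C-fibres, so its roughly 1 cm² spicule response becomes about 14 cm² on injection.

You are injecting β-alanine, though. At that concentration it barely recruits those fibres, and it gives itch without widespread flare by either route, as does BAM8-22 at 0.04 mg/mL. Keep your field and timing. Count the pixels above baseline noise, multiply by pixel area, and take the larger of the two post-injection scans as usual.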